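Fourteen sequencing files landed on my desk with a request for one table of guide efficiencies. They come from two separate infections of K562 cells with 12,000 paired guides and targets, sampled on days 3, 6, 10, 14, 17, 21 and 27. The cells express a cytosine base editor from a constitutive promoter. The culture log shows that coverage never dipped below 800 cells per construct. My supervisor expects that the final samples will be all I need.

My biggest decision is which days go into the table. The coverage log reassures me about random drift, but says nothing about selection. Cells with little editor activity may gain ground with each passage, so from about week three the edited share can shrink and the infections can disagree without a single edit being reversed. The first week, meanwhile, may show little editing yet.

I expect to use days 10–17, but that is only a lightly tested starting point, and these files let me check it.

1. I will retain guides with 100 or more reads in all samples compared.
2. I will graph daily mean C-to-T editing at positions 4–8, alongside replicate correlations at each position and correlations between days.
3. I will take the consecutive, mutually consistent days near the peak. Days 21 and 27 qualify only if neither editing nor agreement has slipped.
4. Within each infection, I will total edited reads over those days and divide by total reads, per guide and position. That still gives me just two replicates.
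5. I will compare them by correlation and mean squared difference, merge them, and divide by each guide's correctly paired fraction from early guide-target sequencing.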